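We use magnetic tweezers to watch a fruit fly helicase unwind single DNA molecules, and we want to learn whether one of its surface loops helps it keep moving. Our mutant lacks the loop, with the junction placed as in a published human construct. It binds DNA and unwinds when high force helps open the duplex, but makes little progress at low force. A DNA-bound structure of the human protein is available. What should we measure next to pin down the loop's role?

Put both ends of your deletion on that structure, mark the nearby residues that touch DNA, and build a new deletion that removes only disordered interior while keeping all of them. Published junctions can cut into an ordered hinge, and losing one arginine or lysine there may produce everything you see.

More traces from the present mutant will not settle this. A helicase missing one contact could bind normally and cope when force assists it, just as one missing a useful loop body could.

Alongside the new deletion, make your original construct with only the suspect residue returned, plus an alanine substitution at that position in the complete protein. Compare all of them with wild type at matched forces. Also run a bulk unwinding titration spanning about a thousandfold, noting how much enzyme gives equal unwinding, because tweezers show you only the molecules that work.

If the interior deletion and add-back behave normally while the substitution falters, credit the hinge. If the interior deletion is folded and still stalls, the body probably helps with unwinding under those conditions.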